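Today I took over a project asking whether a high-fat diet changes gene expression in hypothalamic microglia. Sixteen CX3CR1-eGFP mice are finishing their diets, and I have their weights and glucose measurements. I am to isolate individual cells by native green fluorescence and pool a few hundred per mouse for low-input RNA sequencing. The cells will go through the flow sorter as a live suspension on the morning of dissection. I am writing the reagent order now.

Will the eGFP need protecting? It tends to be faint when brain is frozen untreated and sectioned for laser capture. There I would use sucrose perfusion and an overnight sucrose soak, avoiding fixative for the RNA's sake. My cells, though, will be alive and intact, never frozen or dehydrated, so they will retain their eGFP. I will order the usual sorting reagents, dissociate promptly in the cold, gate on viable green singlets, and sort directly into lysis buffer.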